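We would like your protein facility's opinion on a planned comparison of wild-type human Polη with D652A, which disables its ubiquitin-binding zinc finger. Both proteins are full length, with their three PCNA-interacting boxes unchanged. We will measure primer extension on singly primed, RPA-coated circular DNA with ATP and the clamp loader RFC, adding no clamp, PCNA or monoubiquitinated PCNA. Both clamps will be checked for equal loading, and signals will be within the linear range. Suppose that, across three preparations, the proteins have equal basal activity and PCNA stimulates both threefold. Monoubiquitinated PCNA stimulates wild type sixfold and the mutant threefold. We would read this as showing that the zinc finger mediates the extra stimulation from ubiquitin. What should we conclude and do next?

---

The quantity to explain is the twofold advantage of monoubiquitinated PCNA over unmodified PCNA, which is present with wild type and absent with D652A. The proposed reading would fail if something other than ubiquitin recognition produced that pattern.

A generally damaged mutant is one candidate. However, basal activity is equal across three preparations, so a catalytic defect or a smaller active fraction is implausible. A more specific possibility is that the substitution disturbs the nearby C-terminal PCNA-interacting box, since unchanged sequence does not guarantee unchanged function. Yet both proteins are stimulated threefold by unmodified PCNA, which shows that the clamp interaction relevant to this assay is preserved.

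The modified clamp might instead load better, or carry a contaminant that stimulates synthesis. Loading is being checked directly, and a nonspecific stimulant should help both polymerases, whereas only wild type gains. A ceiling on the mutant signal also fails as an explanation, because measurements are within the linear range and wild type reaches twice that level in the same assay.

Could the three intact boxes hold the polymerase so well that a ubiquitin contribution is masked? That would matter had wild type shown no extra stimulation, but it shows a clear increase. Finally, ubiquitin might obstruct the mutant while also helping it through another surface. The mutant falls exactly to its unmodified PCNA level, so this would require a coincidental cancellation for which there is no evidence.

None of these alternatives fits as well as the proposed one. Provided the twofold difference is consistent between preparations, it can be concluded with good confidence that the zinc finger mediates the extra stimulation from ubiquitin under these conditions, while being dispensable for ordinary PCNA stimulation. That statement concerns primer extension on this template and makes no claim about lesion bypass in cells or about which kinetic step improves.

The comparison should proceed as designed, with no added controls. If the stated results are obtained, the next step is to report them, showing the ratio of modified to unmodified clamp stimulation for each preparation.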